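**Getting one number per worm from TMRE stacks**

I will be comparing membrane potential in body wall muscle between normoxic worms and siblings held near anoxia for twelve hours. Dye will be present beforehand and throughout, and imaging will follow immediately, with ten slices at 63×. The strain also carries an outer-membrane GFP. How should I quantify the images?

**Best answer**

Start by asking whether everything stained inside your outline reports the quantity you want. Stress can create new targets for a dye within the very organelle being measured, where even a perfect outline includes them.

After hypoxia, TMRE stains mitochondrial protein aggregates as well as polarized mitochondria, in wild-type animals too. Averaging everything within the GFP boundary would probably overestimate hypoxic potential and could hide its loss.

Use the GFP to make a generous mask on individual slices, and subtract the background measured in worms without dye. Next, detect bright TMRE puncta, tuning size, roundness and local contrast against blinded manual marks. Freeze those settings, dilate the spots by roughly one resolution width, and delete them from the mask. Report each worm's remaining median relative to same-day controls, with puncta per field and excluded area listed separately.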